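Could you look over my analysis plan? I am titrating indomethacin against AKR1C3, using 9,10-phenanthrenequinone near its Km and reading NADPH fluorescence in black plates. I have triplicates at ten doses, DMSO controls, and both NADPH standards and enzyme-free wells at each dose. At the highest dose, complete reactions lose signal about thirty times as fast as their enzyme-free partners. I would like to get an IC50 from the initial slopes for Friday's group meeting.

Go ahead with the slopes you have. Fluorescence becomes unusable when turnover is so slow that inhibited reactions barely differ from their blanks, especially with a compound that dims NADPH. Net rates can then turn negative, recalibration cannot rescue them, and you need to measure product by chromatography and mass spectrometry. Your most inhibited wells outrun their blanks thirtyfold, so the background is only about three percent of the slope where it matters most.

1. Fit the early, straight portion of each trace.
2. Subtract the rate of signal loss in the matching enzyme-free wells.
3. Convert to concentration per second with the NADPH standards for that dose. Indomethacin does reduce brightness, and rescaling deals with that when the net slope is sound.
4. Divide by the DMSO control rate and multiply by 100.
5. Fit activity = 100/[1 + ([I]/IC50)^h], letting the slope factor h vary.

See that your doses bracket the midpoint, and present the IC50 with its confidence interval and the substrate concentration. You need no additional assay for Friday.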